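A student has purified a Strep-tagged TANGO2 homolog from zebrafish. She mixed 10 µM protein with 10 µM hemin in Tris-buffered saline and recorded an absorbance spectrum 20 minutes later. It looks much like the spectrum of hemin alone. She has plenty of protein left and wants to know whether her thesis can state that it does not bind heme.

**1. Does the spectrum justify her statement?**

No. Hemin is ferric, and a TANGO2-family protein can need over four hours to develop a Soret peak with it. Reductant can make the peak earlier and larger. A quick titration could miss binding for the same reason her scan could.

**2. What should she run next?**

She should repeat the mixture with and without 5 mM fresh dithiothreitol (DTT), at 20 °C in darkness, scanning 300–600 nm immediately, at 30 minutes and hourly for six hours. Each condition needs equally aged hemin-only and protein-only controls, since DTT can alter heme. After subtracting both buffer-corrected controls, she should look for growth near 412 nm.

**3. What follows if a peak develops?**

She should titrate 0–30 µM hemin in separate tubes under the better condition, waiting as long as the peak took to plateau. A nonbinding protein control and an independent assay should back up the result. The timing evidence rests mainly on one bacterial homolog, so her own curve must set the wait.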